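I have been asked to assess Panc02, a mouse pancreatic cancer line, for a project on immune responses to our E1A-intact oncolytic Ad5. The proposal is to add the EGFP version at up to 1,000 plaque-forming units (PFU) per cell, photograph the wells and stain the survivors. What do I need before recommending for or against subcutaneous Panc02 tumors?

A well turns green only when virus enters and enough reporter accumulates, and it clears only when cells are lost. Entry can occur without either result. B16 melanoma given ZD55 stays essentially dark and alive at my top dose while making E1A and raising MHC I and CD80, and its injected subcutaneous tumors respond strongly. I cannot transfer that finding to Panc02, but it stops me from rejecting a line on photographs.

Would an E1A blot settle things? It could expose overlooked entry, but E1A is not a proven predictor of tumor response, and response is what I need.

So I should request a small pilot in immunocompetent C57BL/6 mice. Once tumors reach about 80 mm³, I will inject them daily for five days with 7.5 × 10^8 PFU in 50 μL, giving a control group vehicle. Nobody has shown that this beats other ways of picking lines, and it won't tell me which cells take up virus. If the treated tumors respond, I will recommend Panc02 however the wells look.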